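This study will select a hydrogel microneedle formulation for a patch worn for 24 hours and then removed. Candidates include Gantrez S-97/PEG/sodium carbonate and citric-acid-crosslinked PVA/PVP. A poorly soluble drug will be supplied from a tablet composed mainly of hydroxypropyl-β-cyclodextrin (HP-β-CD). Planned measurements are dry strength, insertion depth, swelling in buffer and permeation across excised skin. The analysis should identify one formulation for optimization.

Each gel will be assessed together with its tablet, and intact removal will be required before delivery is ranked. Dry measurements will establish penetration only. The Gantrez formulation passes them and survives under glucose, yet sheds tips in excised pig skin after 24 hours under olanzapine tablets of roughly 80% or more HP-β-CD. PVA/PVP remains whole in those conditions and is therefore the lead candidate.

For every pairing not already known to remain intact, five arrays will carry the drug tablet and five will carry glucose tablets. All will spend 24 hours in excised skin over buffer at 37 °C and be removed by one procedure. Missing tips and embedded fragments will be counted under magnification and reported per array.

Any detachment under the drug tablet will prompt a change of gel and a repeat. Detachment in controls will also prompt a review of curing, swelling and handling. The counts will show whether tips are lost, without assigning a mechanism. Among pairings with dissolved tablets and entirely whole needles, the one with the best delivery will advance.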